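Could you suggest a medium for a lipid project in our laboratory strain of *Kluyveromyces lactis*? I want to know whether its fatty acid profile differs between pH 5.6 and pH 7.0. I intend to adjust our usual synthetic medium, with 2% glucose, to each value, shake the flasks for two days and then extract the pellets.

Adjusting the starting pH won't hold it. Budding yeast drives ammonium sulfate medium to about 3.5, and buffering at pH 7 with even 35 mM citrate-phosphate brings a long lag. Instead, supply 2.5 g/L each of ammonium sulfate and urea. Add Na₂HPO₄ and citric acid at 11.6 and 4.2 mM for pH 5.6, or 16.5 and 1.8 mM for pH 7.0, then adjust and sterilize by filtration. Laboratory *K. lactis* grows normally in this mixture and drifts less than half a unit. Use it for both conditions, noting pH when you collect the pellets.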